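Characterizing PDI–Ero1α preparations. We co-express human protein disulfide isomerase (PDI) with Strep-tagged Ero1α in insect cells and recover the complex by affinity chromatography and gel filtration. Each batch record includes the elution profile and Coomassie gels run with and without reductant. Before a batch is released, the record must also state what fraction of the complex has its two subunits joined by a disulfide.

1. Determine the subunit molar ratio from the reducing gel, because this measures association whether or not the bond survives.
2. Block with 20 mM N-ethylmaleimide (NEM) for 10 minutes at room temperature, then heat in nonreducing SDS buffer for 5 minutes at 95°C. At equal loading, apparent linkage is 1 − (nonreduced monomer intensity ÷ reduced monomer intensity).
3. Record this as a lower bound, since it can be severalfold too low. PDI's resolving cysteine, the second in the active site, apparently stays buried during blocking and breaks the bond upon unfolding. Extra NEM or time does not help.
4. Process a PDI C400A complex alongside, because it lacks that cysteine. A large rise in linkage implicates the residue, although burial remains an inference. Test the other active site separately and require wild-type migration, as the wrong mutation can trap a non-native species.
5. Mutate Ero1α's suspected linking cysteine. If the protein is stable but loses PDI, association probably requires the bond.
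6. Report the ratio and both linkage values together, because C400A may also stabilize a transient bond.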